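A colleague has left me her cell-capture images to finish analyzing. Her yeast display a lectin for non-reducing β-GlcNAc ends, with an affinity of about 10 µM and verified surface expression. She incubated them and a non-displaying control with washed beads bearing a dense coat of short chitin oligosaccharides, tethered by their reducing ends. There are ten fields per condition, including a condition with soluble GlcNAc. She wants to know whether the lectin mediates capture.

An end-binding lectin holds a cell through washing only when several accessible ends lie within the contact patch. That is why beads made of long, partly crystalline chitin chains can give false negatives until chitinase has nicked them. Here the chains are short, densely packed on the surface and attached by their reducing ends, which leaves the ends this lectin needs free. I see no reason to request digested beads. The enzyme would only trim away her coating.

I can analyze the images as they stand. I will hide the condition labels, apply one rule for bead contact throughout, and avoid mistaking clusters of yeast for capture. Then I will compute attached/(attached + free) for each condition, noting that cells lost in the washes are outside the denominator. The fields show variation within a sample, so I won't treat them as independent experiments.

Higher capture of displaying cells, reduced by soluble GlcNAc, would implicate the lectin. If the strains look alike, I will report no detectable specific capture under her conditions.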